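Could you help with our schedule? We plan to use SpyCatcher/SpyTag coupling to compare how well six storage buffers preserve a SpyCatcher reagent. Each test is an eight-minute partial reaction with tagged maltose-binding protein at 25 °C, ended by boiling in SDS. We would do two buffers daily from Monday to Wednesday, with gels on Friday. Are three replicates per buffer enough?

Before counting replicates, look at the unequal waits, with leftover reactants still sharing each tube. Whatever activity survives will keep turning starting material into product, and replicates will share that bias. Mouse blood kept on ice can lose most of its arginine while ornithine climbs, probably because an enzyme carries on converting one to the other.

Your leftovers are SpyCatcher and free tag. Monday's samples get four days to make extra conjugate and Wednesday's get two, so you could choose a buffer merely because you tested it first.

The evidence is thin, but boiled SDS samples apparently can keep coupling, possibly as SpyCatcher refolds, and reboiling won't reverse it. Three replicates are a reasonable start if you rearrange them. Test all six buffers once each day, with the reactions timed to end together. Heat in SDS buffer at 95 °C for five minutes and run a waiting gel straight away, including the same unreacted reference every day.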